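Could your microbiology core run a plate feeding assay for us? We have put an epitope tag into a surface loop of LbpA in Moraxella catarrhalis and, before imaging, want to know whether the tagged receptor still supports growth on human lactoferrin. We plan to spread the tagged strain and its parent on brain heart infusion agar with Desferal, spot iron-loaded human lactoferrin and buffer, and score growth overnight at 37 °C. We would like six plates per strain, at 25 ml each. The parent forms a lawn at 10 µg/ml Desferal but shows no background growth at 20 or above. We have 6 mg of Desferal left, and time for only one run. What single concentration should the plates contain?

Let us begin with how much agar you need. Two strains at six plates each make twelve plates, and at 25 ml apiece that is 300 ml. Your 6 mg of Desferal, spread through that volume, gives 20 µg/ml. That is the most you can have at this scale, and it is also the lowest concentration you know to suppress the parent.

Ordinarily we might go somewhat above the threshold for safety, so consider whether that is worth giving up plates. The true cutoff lies somewhere above 10 and no higher than 20, and you have already seen a clean background at 20. Going higher would sacrifice replicates to solve a problem you have not observed. Going down to 15 to save material would put your only run in the untested interval, where a lawn could hide the result.

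Next, could the chelator itself mislead us? Desferal is a siderophore, and it feeds bacteria that can import its iron complex. But it stops your parent growing, so it is evidently withholding iron here. Nor should it readily strip the lactoferrin, which holds iron tightly near neutral pH. Any loose iron in the protein preparation should mostly be captured by the surrounding chelator.

The concentration was established on the parent, so we should also ask whether it carries over to the tagged strain. A tag in an LbpA loop might impair lactoferrin use, which is what you are testing, but it gives little reason to expect better scavenging from plain agar. Your buffer spots will reveal any such background. What could shift a narrow threshold is extra iron arriving with a different batch of medium or a heavier inoculum.

I would make all twelve plates at 20 µg/ml, dissolving the whole 6 mg in its vial and adding it to cooled agar for a final 300 ml, accepting slightly light plates from pouring losses. Use the same medium lot and the same inoculum preparation as in your titration. I am fairly confident that this will give a clean background, with growth around the parent's lactoferrin spots as the reference for the tagged strain.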